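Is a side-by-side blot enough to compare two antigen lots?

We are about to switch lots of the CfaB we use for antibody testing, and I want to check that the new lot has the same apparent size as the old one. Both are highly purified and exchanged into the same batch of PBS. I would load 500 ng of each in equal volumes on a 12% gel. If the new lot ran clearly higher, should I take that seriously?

Most people would run the two lots in neighbouring lanes and compare their heights, and that is the right approach here.

The occasion for distrusting a CfaB offset is a comparison between whole-cell lysate and purified protein. In E. coli lysate, CfaB consistently runs above CfaB from purified fimbriae, so that gap alone says nothing certain about the protein's form. Such lanes differ in what else they contain.

Your lots are both highly purified, share one buffer and will be loaded in the same amount. There is no lysate in either lane, and no difference in salt or total load to slow one relative to the other. A clear offset would therefore point to a difference in the protein itself, and you should take it seriously.

Mix each lot 1:1 with the same 2x Laemmli buffer, heat them together and run them side by side with your usual ladder. Equivalent lots will give level bands, so pass the new lot for apparent size when its band aligns with the old one.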